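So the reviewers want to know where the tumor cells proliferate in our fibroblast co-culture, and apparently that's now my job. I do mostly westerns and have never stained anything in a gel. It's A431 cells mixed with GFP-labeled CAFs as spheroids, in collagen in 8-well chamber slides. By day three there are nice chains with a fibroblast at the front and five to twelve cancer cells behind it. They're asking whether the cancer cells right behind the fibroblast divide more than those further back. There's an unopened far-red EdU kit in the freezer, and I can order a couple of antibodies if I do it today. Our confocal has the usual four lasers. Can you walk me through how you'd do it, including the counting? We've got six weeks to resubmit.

Use the EdU kit plus a mitosis stain, directly in the chambers. Order chicken anti-GFP and a 488 secondary, because the click reaction quenches GFP, plus rabbit phospho-histone H3 (pH3) and a 568 secondary. A431 cells are the GFP-negative ones. Cells can copy their DNA at the rear and move forward before dividing, so EdU alone may undersell the front. This may not hold in your chains, so check by comparing both markers.

1. On day three, add 10 µM EdU for two hours, leaving one well without it.
2. Fix in 4% paraformaldehyde for 30 minutes and wash three times. Pipette gently at the corners, as gels detach easily.
3. Permeabilize in 0.5% Triton for 30 minutes, then wash.
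4. Apply fresh click mix for an hour in the dark, then wash well.
5. Block in 3% BSA for two hours. Add primaries overnight at 4°C (both about 1:500).
6. Wash three times for an hour, add secondaries (1:500) and Hoechst overnight, and wash again.
7. Take 2 µm z-steps at 20x, choosing chains with the EdU and pH3 channels off.

In Fiji, go through the slices, numbering cancer cells from the fibroblast backward before scoring each marker. Compare positions one and two with the rest in about 50 chains from at least ten spheroids per experiment. Mitoses are rare, so score pH3 in every chain available. Plot paired percentages for three independent experiments, and report each difference with its confidence interval. If the markers disagree, report both, using pH3 for division if counts allow.

Pilot one slide this week, leaving weeks two to four for replicates. If few cells take up EdU, pulse for four hours. If your objective can't reach the chains, cast thinner gels.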